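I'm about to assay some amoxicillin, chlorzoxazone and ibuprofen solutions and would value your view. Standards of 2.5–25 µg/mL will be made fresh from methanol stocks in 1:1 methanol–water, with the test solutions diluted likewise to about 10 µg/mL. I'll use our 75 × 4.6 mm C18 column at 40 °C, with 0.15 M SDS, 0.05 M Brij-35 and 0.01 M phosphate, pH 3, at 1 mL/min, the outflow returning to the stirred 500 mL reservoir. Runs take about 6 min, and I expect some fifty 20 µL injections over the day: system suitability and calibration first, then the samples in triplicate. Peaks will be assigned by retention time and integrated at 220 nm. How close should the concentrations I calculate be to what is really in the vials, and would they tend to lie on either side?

Returning the outflow to the reservoir makes me want to add up what goes in. Fifty 20 µL injections total 1 mL, carrying roughly 10 µg of each drug and 0.5 mL of methanol. In 500 mL, that gives about 0.02 µg/mL of each drug and 0.1% methanol by the end of the day.

That much methanol should barely move retention in such a concentrated micellar eluent. The drugs return well mixed, so they raise the baseline slightly without forming ghost peaks. Peak area then reflects approximately the difference between the injected and background concentrations, making the last 10 µg/mL samples read about 0.2% low against the morning calibration. Accumulation would need to be around ten times greater to matter.

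I also wonder about amoxicillin, whose β-lactam ring slowly reacts with methanol and water. An old methanol stock could weaken the standards and make samples read high. With freshly prepared stock, similarly treated solutions and about five hours of running, I expect little differential loss. Reinjecting a standard at the end would show any drift.

I would expect your calculated concentrations to lie within roughly 1–2% of those in the vials, provided the peaks are resolved at system suitability. Ordinary dilution, injection and calibration errors should dominate and could fall on either side. The slight downward effect of recycling should be lost in that scatter, so I would run the assay as planned.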